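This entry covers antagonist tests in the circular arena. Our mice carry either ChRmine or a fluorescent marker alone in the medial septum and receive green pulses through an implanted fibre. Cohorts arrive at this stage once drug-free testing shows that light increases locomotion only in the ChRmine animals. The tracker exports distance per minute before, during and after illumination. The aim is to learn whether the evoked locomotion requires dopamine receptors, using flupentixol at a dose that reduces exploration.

A rise in these recordings combines opsin-driven movement with any reaction to light delivery. A drug can create that reaction where none existed before, making blocked stimulation appear effective. Evidence is sparse and comes from another antagonist, so measure it here.

1. Give flupentixol and vehicle to both groups, counterbalanced with washout, matching illumination and prior exposure. This step matters most, because neither undrugged controls nor light-off periods reveal how drugged mice react to light.

2. Subtract baseline from light-on distance per minute. Percentages exaggerate changes from low baselines.

3. Compare the marker-only changes between treatments first, since pooling can mask the reaction.

4. Within each treatment, subtract the mean marker-only change from the mean ChRmine change to isolate the opsin's contribution. Test attenuation by comparing these two differences, and size cohorts for that comparison.

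5. Report survival only when the difference under flupentixol has a confidence interval above zero. If both groups rise and the interval is wide, record the question as unresolved, because light alone could explain the movement.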